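Reading hastily, an analyst might decide that a drug metabolite missing from a plasma extract never circulated. A fragile one can vanish during lengthy preparation, probably by becoming another metabolite, while recovery of the drug's radioactive label stays reassuringly high.

The metabolite NAD+ can err upwards. In water extracts of dried blood it can rise even during freezing, probably because surviving enzymes make more. In both cases, handling time alters what is present.

Exercise.

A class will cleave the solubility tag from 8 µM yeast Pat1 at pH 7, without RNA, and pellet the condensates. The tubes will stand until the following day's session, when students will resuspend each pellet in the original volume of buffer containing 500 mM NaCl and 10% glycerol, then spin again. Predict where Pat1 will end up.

Solution. Concentrated material is being held unstabilised, which lets early forms give way to later ones. Fresh condensate corresponds to the vanishing metabolite, and a less soluble, probably matured condensate to the accumulating product. Expect Pat1 mostly in the second pellet, inviting the false verdict that it was never recoverable.

The buffer is a separate problem, known only by experiment. Pat1 condenses at submicromolar concentrations and withstands salt and glycerol. Arginine dissolves it, with less required after an hour than after a day. Resuspend trial pellets within the first hour in 0 to 750 mM pH-adjusted arginine, spin, and choose the lowest level that leaves nearly all the Pat1 in the supernatant.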